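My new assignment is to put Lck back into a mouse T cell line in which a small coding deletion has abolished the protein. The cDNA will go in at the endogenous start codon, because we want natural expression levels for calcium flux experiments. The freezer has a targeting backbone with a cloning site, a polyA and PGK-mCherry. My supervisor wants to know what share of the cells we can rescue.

Most people would drop the cDNA into that backbone and count red cells. But PGK makes mCherry regardless of what the Lck promoter does, and it might even suppress that promoter from beyond the polyA. I could collect plenty of red cells containing practically no Lck. Such failure is known from a human locus with a different promoter, and some loci are unaffected, so here it is a risk to test.

I will build Lck without its stop codon, then P2A, mCherry, WPRE and polyA, leaving PGK out. Both proteins will then be translated from one natively controlled message.

Next I will stain for Lck in edited, unedited, donor-only and wild-type cells. The Lck-positive fraction, minus background, divided by the red fraction should be close to one, with brightness like wild type. If it falls well short, I will check junctions using a primer outside the homology arm. Good integration without Lck sends me back to the design. The rescue figure I report will come from the antibody stain.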